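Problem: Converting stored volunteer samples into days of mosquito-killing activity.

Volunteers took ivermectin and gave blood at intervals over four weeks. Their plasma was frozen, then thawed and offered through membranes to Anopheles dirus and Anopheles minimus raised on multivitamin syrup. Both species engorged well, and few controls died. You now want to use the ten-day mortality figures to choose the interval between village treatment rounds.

Repeat the feeds before choosing an interval. Relative to whole blood at the same ivermectin concentration, plasma understates killing of An. dirus and overstates killing of An. minimus. Healthy controls cannot expose this, and a shared correction would worsen one estimate.

Remedy:

1. Mix the remaining plasma with fresh, compatible red cells to a hematocrit of 0.45. Meal concentration is plasma concentration × 0.55. Avoid frozen whole blood, which few females accept.
2. Raise new adults on 5% multivitamin syrup with 5% sucrose for their first 48 hours, then 10% sucrose, changing cotton daily. Prolonged vitamins can inflate the An. dirus LC50 by more than half, shortening apparent drug activity.
3. Feed at 5–7 days old, after 16–20 hours on water. Score engorged females for ten days on 10% sucrose.
4. Determine separately for each species how long mortality stays above your target.

Reconstituted blood remains unproven, so compare it with fresh blood at matched, partly lethal concentrations in both species. Brief vitamins appear to aid survival with little LC50 shift, but verify this against sucrose-only cohort mates.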